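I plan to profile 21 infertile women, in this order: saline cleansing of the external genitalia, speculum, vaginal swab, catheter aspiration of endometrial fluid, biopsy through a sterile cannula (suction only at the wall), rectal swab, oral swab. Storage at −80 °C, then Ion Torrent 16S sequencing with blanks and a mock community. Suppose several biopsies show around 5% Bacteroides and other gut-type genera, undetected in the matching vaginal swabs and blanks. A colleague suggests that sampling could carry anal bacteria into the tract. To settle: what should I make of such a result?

Instruments reach the uterus through the vagina and cervix, so anal bacteria introduced during sampling would have to travel that route. The genitalia are cleansed first, the cannula is sterile and samples only at the wall, and the rectal swab comes afterwards. Any carry-over would also arrive mixed with far more abundant vaginal flora, so material contributing 5% of biopsy reads should be readily detectable in the vaginal swab, taken after speculum insertion. It is absent there, and the blanks argue against reagent contamination.

Anal transfer is therefore an unlikely explanation. I would report gut-type bacterial DNA as a minor component of these endometrial samples, bearing in mind that 16S sequencing does not establish viability.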